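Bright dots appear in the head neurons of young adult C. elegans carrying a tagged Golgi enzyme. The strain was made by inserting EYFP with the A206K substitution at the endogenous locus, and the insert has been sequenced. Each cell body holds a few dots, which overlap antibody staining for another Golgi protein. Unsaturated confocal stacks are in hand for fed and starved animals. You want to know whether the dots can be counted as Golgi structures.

Dots arise when fluorescent molecules gather in one place, drawn there either by the protein under study or by the tag itself. The second route matters with mNeonGreen. Although monomeric in vitro, it can form largely immobile foci on its own in worm neuronal cell bodies, prominently when overexpressed and more weakly from a single copy. Lowering expression or switching termini may preserve those foci, so a punctate mNeonGreen fusion needs a matched tag-only control and a rebuild with monomeric EYFP.

Your strain already carries monomeric EYFP, as the sequenced A206K substitution confirms. This tag stays diffuse in these neurons even when overexpressed. It is also expressed from the native locus, and an independent antibody places the dots at the Golgi. There is no reason to rebuild the strain.

Count the dots as Golgi structures in the usual way. Hide the sample labels, subtract background, and apply one size and intensity threshold to every stack. Average the counts per cell body within each worm, then compare fed and starved groups with animals as the replicates.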